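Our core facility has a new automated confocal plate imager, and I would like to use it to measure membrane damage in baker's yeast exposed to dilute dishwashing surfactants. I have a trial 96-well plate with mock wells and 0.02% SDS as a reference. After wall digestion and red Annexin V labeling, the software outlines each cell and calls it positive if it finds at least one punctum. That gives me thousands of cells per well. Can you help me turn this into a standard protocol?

An Annexin V punctum on a budding yeast cell can be either a wound or a normal bud scar, since both expose phosphatidylserine. About one growing cell in two has a scar, and imaging thousands will not remove that bias. Mock subtraction is also unreliable, because surfactants may change the mother fraction or wound cells that are already positive. Your software needs a chitin channel and a shape rule.

1. Treat cells in rich medium, starting with three hours, and include mock wells on every plate.
2. Allow 60–90 minutes at room temperature in buffered 1.2 M sorbitol containing about 50 µg/ml Zymolyase 100T. Settle on a time that permits labeling without losing scars.
3. Add red Annexin V for 20 minutes, followed by Calcofluor white.
4. Capture both channels through the entire cell, using an objective that resolves the hole in a scar ring.
5. Classify chitin objects as rings or spots, and mask only puncta on rings. A mask covering all bright Calcofluor would delete wounds, which gather chitin in spots. Inspect stacks by eye, as a ring seen edge-on can look solid.
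6. Send lysed and uniformly bright cells to a separate class. Export 100 × (cells with at least one unmasked punctum) / (all cells scored), and compare with mock wells.

Scar labeling has not been widely confirmed, so validate it on your first plate. Mock puncta should map chiefly to rings and induced puncta to spots. Name the output "phosphatidylserine outside scars," since it is not a record of all past damage.

Run a companion plate of undigested cells for 15 minutes in DAPI medium, crossing surfactant or none with 20 mM EGTA or none. Without the chelator, expect to miss most wounds, apparently because calcium-driven repair closes them first. A strong signal restricted to the double-treatment wells supports resealed wounds. Treat it as confirmation only, because EGTA could also make cells easier to injure.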